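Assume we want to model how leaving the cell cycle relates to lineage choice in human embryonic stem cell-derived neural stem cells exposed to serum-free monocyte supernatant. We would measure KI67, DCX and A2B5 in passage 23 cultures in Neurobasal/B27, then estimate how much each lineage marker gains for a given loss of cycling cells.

A hasty estimate could wrongly imply that monocytes only halt cycling. For each marker, the estimate is R = (rise in positive fraction)/(fall in KI67 fraction). In at least one such line, the denominator is positive in both Neurobasal/B27 and KnockOut DMEM/F-12/B27, but the numerators are positive only in the latter. At passages 20–30, A2B5's numerator vanishes while DCX's persists, mimicking an exclusively neuronal choice. R therefore depends on culture conditions. Use cells below passage 10, measure against cell-free medium in both bases, and fit each base separately.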